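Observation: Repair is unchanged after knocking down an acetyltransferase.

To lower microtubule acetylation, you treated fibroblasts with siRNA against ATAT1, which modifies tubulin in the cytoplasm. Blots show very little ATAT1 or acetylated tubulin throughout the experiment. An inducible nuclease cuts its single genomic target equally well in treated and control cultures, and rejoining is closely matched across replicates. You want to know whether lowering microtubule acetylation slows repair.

Accept the negative result. Whole-cell blots become unreliable guides when a protein works at one genomic site, where a few surviving molecules could gather and do the job. The activity you are testing acts on cytoplasmic microtubules, and the acetylated tubulin blot directly measures the change you set out to make. Chromatin measurements at the break would add nothing to that validation. Report the difference in rejoining with its confidence interval, show the blots, and state that this reduction in microtubule acetylation did not detectably slow repair.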